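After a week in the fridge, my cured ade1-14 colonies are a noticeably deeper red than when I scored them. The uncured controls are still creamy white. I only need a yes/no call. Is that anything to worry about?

No, that's normal, and your original scoring stands. The red pigment in cured ade1-14 colonies deepens with age and cold storage, and people often refrigerate plates for that very reason. Your uncured controls staying creamy white is just what you want to see.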